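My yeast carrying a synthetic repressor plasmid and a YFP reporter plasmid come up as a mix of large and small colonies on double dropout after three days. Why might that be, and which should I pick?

Most likely the repressor is a burden, and the large colonies have escaped it through lower copy number, mutation or rearrangement. This is especially common with a strong promoter on a 2 micron plasmid. Check the DNA-binding domain too. Zif268 fused to Tup1 or the Sin3 C terminus can stall growth, probably because its nine-base site occurs by chance near essential genes. Ordinary copy number variation can also spread colony sizes, and some small colonies may be petites, which arise spontaneously after transformation.

I wouldn't choose on size alone. Pick four of each, favouring the commonest size for your working stock, and restreak on fresh double dropout. Discard any that fail to regrow, since these were probably background or abortive transformants. Patch the rest on YP glycerol, where petites won't grow, and measure YFP in log phase beside a reporter plus empty vector control.

If the large clones are bright and the small ones repress, you have burden and escape, so keep the small ones that grow on glycerol. If both repress equally, use the healthy large ones. Dim cells could also have a broken reporter, so confirm that YFP returns on induction or after losing the repressor plasmid. Freeze three good clones straight away.

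Next time, transform the empty vector alongside, because uniform colonies there point to the repressor. If it is the culprit, move it to a CEN plasmid or integrate it, using a weaker or inducible promoter. That may not rescue a Zif268 fusion, so I'd rebuild one on TetR, whose longer site is far more specific, and put tet operators in the reporter.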